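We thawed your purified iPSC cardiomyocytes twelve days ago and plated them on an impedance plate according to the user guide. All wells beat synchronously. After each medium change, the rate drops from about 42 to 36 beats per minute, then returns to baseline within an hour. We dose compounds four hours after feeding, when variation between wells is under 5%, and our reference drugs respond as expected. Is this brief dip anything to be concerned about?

No, a brief dip of this size is a normal response to a medium change. Synchronous beating, recovery within an hour, variation under 5% and the expected reference drug responses all indicate healthy cells and a working assay.

The likeliest cause is cooling. Beat rate is very sensitive to temperature, and losing a couple of degrees in the hood is enough to explain a fall of about 14%. A small pH shift as the medium loses CO2, along with the disturbance of pipetting, can also contribute. Your four-hour wait leaves ample time for these to settle, so you can keep your current schedule.

The same effect can occur on a smaller scale when you add compounds, so a few habits are useful on dosing days:

- Warm the dosing solutions to 37°C and add a small volume, typically one tenth of the final well volume from a 10x solution.
- Keep time outside the incubator short and consistent between plates.
- Record a baseline for 15 to 30 minutes just before dosing, and normalise each well to its own value.
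- Include vehicle wells dosed at the same time with matching DMSO, ideally 0.1% or less. These matter most for readings in the first hour, when handling could be mistaken for drug-induced slowing.

It is also handy to note the baseline rate, amplitude and recovery time for each plate, since this gives you a normal range for future runs. Some gradual drift in rate is expected as the cells mature. I would only investigate if recovery began taking several hours, beating stayed irregular, or baseline impedance fell steadily between feeds. In that case, check incubator temperature and CO2, the age of the medium, and whether the monolayer is lifting. As things stand, your cells are ready for compound testing.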